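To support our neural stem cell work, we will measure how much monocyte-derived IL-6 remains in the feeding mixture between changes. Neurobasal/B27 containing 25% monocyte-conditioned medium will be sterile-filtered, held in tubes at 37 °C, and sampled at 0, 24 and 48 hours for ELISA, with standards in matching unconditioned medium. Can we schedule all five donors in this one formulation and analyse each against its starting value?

Reviewer's comment: Committing every replicate to one formulation can be risky, because a background that suppresses a biological response will do so in all of them. With these ingredients, I think of neural stem cells, whose differentiation response can be obscured in Neurobasal/B27, and whose glial response can fade with passage, for reasons still unknown.

Both effects require living recipient cells, however, and these tubes contain none. The readout is antibody binding to a protein, calibrated in the same background, and the claim concerns only how much of it remains. A second base would describe a mixture you aren't asking about.

Proceed with all five donors in Neurobasal/B27. Put each donor's time points on one ELISA plate, express them as percentages of time zero, and treat the donor as the replicate.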